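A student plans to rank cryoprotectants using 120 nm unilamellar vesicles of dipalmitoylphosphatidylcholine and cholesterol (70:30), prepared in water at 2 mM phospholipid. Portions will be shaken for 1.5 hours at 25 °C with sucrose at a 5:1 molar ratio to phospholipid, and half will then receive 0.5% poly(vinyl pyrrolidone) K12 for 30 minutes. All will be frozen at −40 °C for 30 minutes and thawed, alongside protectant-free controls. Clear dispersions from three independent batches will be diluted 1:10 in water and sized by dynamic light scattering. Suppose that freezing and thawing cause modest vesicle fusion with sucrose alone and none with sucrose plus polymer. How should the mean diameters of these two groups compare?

A vesicle in this experiment starts with water inside and then meets about 10 mM sucrose outside. Little sucrose crosses its ordered, cholesterol-rich bilayer at 25 °C, so it loses some water and may flatten. During freezing it is crowded into the channels between ice crystals, where the supposed fusion occurs. Thawing and dilution relieve the crowding but cannot undo fusion, so that record survives until measurement.

Osmotic distortion could confuse the comparison if it differed much between groups. However, both receive the same sucrose, the polymer adds only roughly 1–2 mM of solute, and both are diluted tenfold before sizing.

The polymer could also make an unfused vesicle diffuse more slowly and so appear larger. K12 is a short chain of a few kilodaltons, and at 0.05% after dilution it raises viscosity by well under 1%. Even an adsorbed layer would add only a few nanometres. By comparison, two fused 120 nm vesicles form one of about 150–170 nm, and light scattering gives these larger particles extra weight. The polymer would therefore mask only very slight fusion.

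The sucrose-only group should have the larger mean diameter, perhaps by ten to a few tens of nanometres as a rough estimate, and probably a broader distribution. The sucrose-plus-polymer group should remain near 120 nm, correctly ranking that combination as the better protection against fusion.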